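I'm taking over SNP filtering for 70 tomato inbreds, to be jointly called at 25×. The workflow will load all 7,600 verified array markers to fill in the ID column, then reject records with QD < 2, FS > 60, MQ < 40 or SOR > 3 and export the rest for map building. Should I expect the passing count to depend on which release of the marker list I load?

Thin coverage would be the first worry about any SNP count, but 25× is plenty here. More interesting is an outside list of trusted sites entering a filtering workflow wholesale. In variant recalibration, real but badly called markers lower the cutoff and probably teach the model to pass artifacts.

For that to happen, something must learn from the markers or adjust a threshold to retain them. Nothing here does either. The limits are fixed, and the list only supplies names, so a badly called marker fails like any other record.

I expect identical counts with any release. I'll load the complete current list and run the workflow unchanged.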